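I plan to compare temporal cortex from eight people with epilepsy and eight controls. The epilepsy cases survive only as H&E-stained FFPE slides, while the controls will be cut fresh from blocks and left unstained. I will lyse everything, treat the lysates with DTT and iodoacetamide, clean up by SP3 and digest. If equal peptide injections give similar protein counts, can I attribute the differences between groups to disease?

I would be calling a staining effect epilepsy. With this order, H&E brain loses up to 80% of its peptide yield, and profiles group by stain instead of donor. Similar protein counts would falsely reassure me, because injecting equal peptide amounts hides the loss. The number to watch is peptide recovered from equal amounts of tissue. Cleaning up first brings that back to roughly the unstained level and lets profiles group by donor. For both groups, I will bind and wash the proteins on the beads, and only then reduce, alkylate and add trypsin.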